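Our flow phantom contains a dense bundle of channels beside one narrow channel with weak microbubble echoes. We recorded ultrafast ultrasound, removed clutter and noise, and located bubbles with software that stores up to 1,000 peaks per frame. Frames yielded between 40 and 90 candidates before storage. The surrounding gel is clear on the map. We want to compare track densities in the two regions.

Each frame supplies N = B + D + F candidates, comprising bright bubbles, dim bubbles and false peaks. Keeping the strongest K discards max(0, N − K). Dim channels can therefore disappear when N exceeds K, even if B + D is below K. That circumstance calls for an uncapped rerun. Here N is at most 90 and K is 1,000, so the loss is zero and rerunning would change nothing. Link the existing detections by optimal assignment, retain tracks spanning at least 10 consecutive frames, and divide each region's track count by its area.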